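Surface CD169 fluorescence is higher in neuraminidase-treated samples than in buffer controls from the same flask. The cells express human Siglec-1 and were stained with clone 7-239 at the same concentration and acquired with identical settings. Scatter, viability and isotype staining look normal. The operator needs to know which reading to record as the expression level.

**Likely cause:** The enzyme has removed cell-surface sialic acids that were masking Siglec-1. Clone 7-239 undercounts masked receptor despite its nanomolar affinity, so a brighter signal need not mean higher expression.

**Remedy:** Estimate expression with 7D2, which is also ligand-blocking but is only slightly affected by masking. Titrate each clone on both samples in separate tubes, and verify desialylation by reduced MAL-II staining. Subtract background from the medians, then compute treated divided by control for each clone. Divide the 7-239 result by the 7D2 result.

**Interpretation:** A quotient reliably above one, with little movement in 7D2, points to unmasking. Confirm that GM3 liposome binding also increases and can be prevented by Siglec-1 blockade. If both stains rise strongly, assess abundance by surface biotinylation and immunoblotting.

**Cautions:** Adding more 7-239 or staining longer is not known to solve the problem. Avoid using that clone to normalize ligand binding. This behavior has been characterized in only one transfected line, so validate it for other cells or clones.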